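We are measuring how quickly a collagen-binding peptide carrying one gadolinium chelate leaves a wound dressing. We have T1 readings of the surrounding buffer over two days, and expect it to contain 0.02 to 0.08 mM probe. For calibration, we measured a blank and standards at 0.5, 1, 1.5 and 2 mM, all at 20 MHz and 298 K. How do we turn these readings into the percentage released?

The standards are far more concentrated than the unknowns, and the chelate is attached to a peptide. Even short, hydrophilic conjugates can self-associate, tumble more slowly and relax water more effectively.

Suppose a fraction f(c) is associated at Gd concentration c. Free and associated probe contribute additively to the rate, so

ΔR = 1/T1 − 1/T1(buffer) = c[(1 − f)r_free + f r_associated].

Dividing by c gives

r1(c) = ΔR/c = r_free + f(c)(r_associated − r_free).

If f grows with concentration, so does r1. A line fitted to ΔR through the origin has slope Σc²r1(c)/Σc², which is dominated by the strongest standards even when the plot looks straight. Relaxivity can roughly double over two decades, so that slope could make release appear about half its true size.

The remedy is to examine ΔR/c directly.

1. From a stock assayed for Gd, prepare 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM standards in the release buffer, solubility permitting.
2. Measure T1 at the same field and temperature, replicating the blank and weakest standards. A blank error δ shifts r1 by −δ/c and can imitate a trend.
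3. Calculate r1 for each standard, using seconds and mM, and plot it against log c with error bars.
4. If the plot is flat, use the ordinary slope. If it rises, use the dilute plateau, provided that it covers your unknowns. Otherwise, solve ΔR = c × r1(c) along the measured curve.
5. Multiply each concentration by the bath volume, add any Gd removed in earlier samples, and express the total as a percentage of the Gd loaded.

The evidence for association covers few peptides and is inferred from relaxation without direct sizing. Your conjugate may be unaffected, and the wider series will show whether its calibration changes.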